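When does an experiment really begin? Take Acinetobacter, a bacterium that coats glass with biofilm. Dilute a still starter culture and a shaken one to the same density, and the still one makes much more by the next day, probably because accumulated signals have readied its cells to stick.

Or take mice that watch others receive a tone and a shock. House the watchers alone from the previous day, and their own later fear learning is weaker. The reason is unknown, but both experiments began before the test did.

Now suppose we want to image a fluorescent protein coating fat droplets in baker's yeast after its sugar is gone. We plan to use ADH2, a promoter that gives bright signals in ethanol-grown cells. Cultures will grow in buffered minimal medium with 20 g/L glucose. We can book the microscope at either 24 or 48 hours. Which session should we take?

Notice that the schedule assumes a brightness seen in cells with another past. Whatever an organism has just lived through can persist into the measurement. Running out of glucose is our version of the shaking or the solitary cage, and we could waste either session on dim cells.

We can standardise those other histories away, but this one is our subject, so the promoter must change. Strength on ethanol does not predict strength after glucose exhaustion. On limited evidence, and for uncertain reasons, expect about thirtyfold less from ADH2. HXT7 and SSA1 do climb across the transition, peaking near 24 and 48 hours respectively. So pair SSA1 with the later session, or HXT7 with the earlier, and confirm the timing with a GFP time course in this medium before booking.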